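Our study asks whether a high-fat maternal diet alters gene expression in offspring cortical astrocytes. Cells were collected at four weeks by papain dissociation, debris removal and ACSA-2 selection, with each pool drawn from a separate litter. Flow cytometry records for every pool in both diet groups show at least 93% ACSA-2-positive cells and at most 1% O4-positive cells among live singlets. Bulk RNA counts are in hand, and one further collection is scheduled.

The natural first choice is to compare diets directly using the existing counts and keep the isolation unchanged, and we will do so.

That choice becomes unsafe when O4-positive oligodendroglia accompany astrocytes through ACSA-2 selection. In juvenile forebrain they can reach about a third of the product, which calls for anti-O4 depletion before ACSA-2 labelling. Our eluates contain no more than 1% under either diet. Depletion would add handling and cell loss with almost nothing to remove.

1. The final collection will follow the same protocol, including the routine flow panel.
2. Each litter pool will count as one biological replicate.
3. We will filter out genes with very low counts, normalize for library size and composition, and fit a negative binomial model containing collection batch and diet.
4. We will report diet effects as log2 fold changes, controlling the false discovery rate at 5%.
5. As with any enriched population, myelin or microglial hits will require in situ hybridization before we attribute them to astrocytes.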